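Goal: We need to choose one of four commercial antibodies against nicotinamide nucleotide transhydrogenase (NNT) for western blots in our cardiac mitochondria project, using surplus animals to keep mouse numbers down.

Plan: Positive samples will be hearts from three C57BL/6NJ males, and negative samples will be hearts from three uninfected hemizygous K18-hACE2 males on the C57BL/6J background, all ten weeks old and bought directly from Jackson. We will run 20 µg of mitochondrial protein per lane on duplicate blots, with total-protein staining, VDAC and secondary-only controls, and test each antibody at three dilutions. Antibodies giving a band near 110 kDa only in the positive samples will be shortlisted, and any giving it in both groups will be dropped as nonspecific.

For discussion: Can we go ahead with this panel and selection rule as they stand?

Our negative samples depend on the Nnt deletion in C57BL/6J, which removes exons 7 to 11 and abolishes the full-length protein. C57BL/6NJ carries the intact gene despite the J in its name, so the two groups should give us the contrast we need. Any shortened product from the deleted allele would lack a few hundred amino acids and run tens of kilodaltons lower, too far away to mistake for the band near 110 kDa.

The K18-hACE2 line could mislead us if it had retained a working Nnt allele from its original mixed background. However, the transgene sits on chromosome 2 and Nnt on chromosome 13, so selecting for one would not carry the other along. An unlinked allele can still persist if backcrossing was limited or the stock was later intercrossed, and the strain description tells us neither. Buying directly from Jackson establishes where the mice came from without establishing their Nnt genotype.

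What would happen if the assumption were wrong? NNT is abundant in heart mitochondria, so even a heterozygote should give a clear band near 110 kDa. We would drop precisely the antibodies that work, possibly all four. Having three negative animals offers little protection, because mice from one colony could share the allele, and our loading and secondary-only controls say nothing about the identity of the band.

We should therefore not go ahead as the plan stands. We should first genotype all three K18-hACE2 males by PCR for both the intact and deleted alleles, and accept only deletion homozygotes as negatives. If any carries intact Nnt, we should substitute heart tissue from a confirmed deficient mouse. With the negatives verified, the blots and selection rule can proceed as planned.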